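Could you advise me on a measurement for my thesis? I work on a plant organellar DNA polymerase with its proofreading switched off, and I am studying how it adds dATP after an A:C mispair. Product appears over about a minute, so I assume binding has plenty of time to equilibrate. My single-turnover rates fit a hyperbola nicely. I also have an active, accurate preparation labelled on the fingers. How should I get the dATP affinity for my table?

Put that labelled enzyme to work before filling in the table. Rapid equilibration makes the midpoint equal the net Kd only if nothing else depends on nucleotide concentration. If another dATP binds weakly and stimulates chemistry, you can get an equally nice hyperbola whose midpoint is up to about an order of magnitude too high.

First, titrate dATP into enzyme with excess dideoxy-terminated DNA, beginning around a hundredth of your midpoint. Fit the net Kd after correcting for dilution and inner-filter absorption.

Next, run stopped-flow series with both blocked and extendable primers, keeping free magnesium fixed. Fit the binding phase to kobs = kclose[dATP]/(Kground + [dATP]) + kopen, and calculate net Kd = Kground/(1 + kclose/kopen). You need both primers because the block itself can alter binding. Verify kopen by trapping released dATP with excess unlabelled enzyme on extendable DNA.

Finally, fit everything alongside matching quench traces by numerical integration. Try activation by a second nucleotide only if a gap survives, since support for it comes from modelling just one system. Give affinity and midpoint their own columns.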